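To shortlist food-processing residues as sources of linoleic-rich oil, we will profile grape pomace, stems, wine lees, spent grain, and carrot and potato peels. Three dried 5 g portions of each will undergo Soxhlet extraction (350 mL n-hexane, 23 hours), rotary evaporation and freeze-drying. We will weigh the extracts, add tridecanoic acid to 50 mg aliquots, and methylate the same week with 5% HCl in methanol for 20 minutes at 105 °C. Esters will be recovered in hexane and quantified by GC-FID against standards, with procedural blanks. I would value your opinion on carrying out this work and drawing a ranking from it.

I'll start with how much extract there will be. At rough yields of 5–12%, seeded pomace and spent grain give 250–600 mg per portion. Peels, at perhaps 0.3–1.5%, give only 15–75 mg, and stems may also be lean, so some portions will not supply 50 mg. That is manageable by methylating a smaller, known mass, and such low yields already count against those residues.

Next I wonder about methylation. Fifty milligrams contains at most about 0.18 mmol of fatty acids, against roughly 25 mmol of methanol per millilitre, so reagent is ample. Time is tighter, since triglycerides dissolve poorly and react more slowly than the free-acid standard. I would check one oily extract with toluene and longer heating. Even a shortfall of tens of percent would not close the roughly tenfold gap between rich and lean residues, though it could swap neighbours.

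Oxidation during 23 hours of extraction seems minor, because boiling hexane is only about 69 °C and its vapour displaces much of the air.

I would go ahead, ranking by linoleic acid per gram of dry residue, with its share of total fatty acids alongside. I expect seeded pomace and spent grain to lead, lees to vary, and stems and peels to trail.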